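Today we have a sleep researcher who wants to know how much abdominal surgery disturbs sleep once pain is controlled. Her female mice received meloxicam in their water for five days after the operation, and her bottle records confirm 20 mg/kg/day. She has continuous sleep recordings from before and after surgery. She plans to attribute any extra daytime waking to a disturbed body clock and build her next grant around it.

Her argument requires that the mice were comfortable and otherwise well, and bottle records establish neither.

Mice do most of their sleeping by day and their drinking by night. To see what this means, multiply the dawn drug level by 0.5^(t ÷ 2.3), where t is hours without drinking and 2.3 hours is meloxicam's half-life in mice. Nine hours on, only about seven percent is left. Much of her sleep data therefore probably comes from animals below the estimated therapeutic range. We cannot be sure they hurt, since tissue effects can linger, but she cannot assume they didn't.

They may also have been sick. That dose for five days can inflame the digestive tract, sometimes with life-threatening consequences, and females fare worse.

She should review body weights and examine any saved gut tissue. Then she should repeat the work with a different drug or route, chosen with her veterinarian. She needs plasma levels at the close of both lighting phases, daytime pain assessments, and recordings from medicated mice without surgery. Only then can she start making a case about the clock.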